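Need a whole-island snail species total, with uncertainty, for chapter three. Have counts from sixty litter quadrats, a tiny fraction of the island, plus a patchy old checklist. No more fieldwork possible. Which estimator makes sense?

I'd use Chao2 on presence and absence across the sixty quadrats, and present it as an estimated minimum for the island. It copes with clumped snails better than abundance-based Chao1, but no estimator gives a dependable total from so small a sampled fraction.

Run ChaoRichness in the R package iNEXT on incidence data, and report observed richness, the estimate, its asymmetric 95% interval and sample coverage. Include the numbers of species found in exactly one and two quadrats, since these drive the result. Use the bias-corrected form if few occur in exactly two, and the first-order jackknife as a sensitivity check. Don't extrapolate the curve beyond about 120 quadrats.

Keep the checklist out of that calculation. Update its synonyms, flag doubtful or possibly extinct species, and merge it with your list to give a documented total. Credible records from trees, rocks or unvisited habitats can be added to Chao2 as a separate allowance, provided those species couldn't turn up in your litter. The interval itself covers only sampling error within the habitats you sampled.

If examiners want a true total, use the two lists in a Chapman capture-recapture estimate, noting that it runs low when both favour common species. Logseries scaling by area is an alternative if the quadrats were representative and the island is fairly uniform, but it misses localised endemics. If you use it, avoid Fisher's species-count variance (about α ln 2), which ignores how little you sampled. Get the interval by simulating samples of your size from the fitted island total and refitting, letting the number of species detected vary binomially. Present it as conditional on the logseries holding, with no allowance for clumping.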